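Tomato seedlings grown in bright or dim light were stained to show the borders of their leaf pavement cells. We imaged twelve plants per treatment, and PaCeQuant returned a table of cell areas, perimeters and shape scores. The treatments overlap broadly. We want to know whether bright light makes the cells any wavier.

Start with how a cell reaches the table. If f(s) is the true frequency of shape s and p(s) its chance of successful segmentation, the recorded frequency is proportional to f(s) × p(s).

When p falls for large, deeply lobed cells, a treatment that produces more of them loses more cells and resembles the control. Reduced lobing stays visible. Identical settings and extra images leave p unchanged, so you need a sample that bypasses it.

Draw a diagonal across each image and, blind to treatment, trace every complete, focused cell it touches. Measure area, circularity (4π × area / perimeter²) and solidity (area / convex hull area). Lower ratios generally mean more lobing.

Diagonals favor large cells, so examine p within this sample: overlay the automated outlines and compare detected cells with missed or split ones. Then estimate the light effect both ways, with plants as replicates. If detection depends on shape or the estimates disagree, use the tracings. Conclude that waviness is unchanged only if their confidence interval excludes a meaningful effect.

The evidence for such losses is limited to Arabidopsis, so your overlays must settle the matter for tomato.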